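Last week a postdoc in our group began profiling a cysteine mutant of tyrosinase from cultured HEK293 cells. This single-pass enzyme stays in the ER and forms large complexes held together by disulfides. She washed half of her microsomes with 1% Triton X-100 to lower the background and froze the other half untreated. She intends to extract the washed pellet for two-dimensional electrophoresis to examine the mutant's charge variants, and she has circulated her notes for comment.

The untreated half is the better starting material. In yeast, exposing membrane-embedded, disulfide-linked aggregates to Triton can make them larger and resistant to focusing buffer, possibly through contacts between bared transmembrane helices. If tyrosinase behaves similarly, her gel would show only the minority that dissolved, which might misrepresent its charge variants.

She should pellet the untreated microsomes, using plain buffer for any rinse, and suspend them directly in 7 M urea, 2 M thiourea, 2% CHAPS and 75 mM DTT. All four ingredients belong in the buffer from the outset. An hour of room-temperature mixing is followed by 45 minutes at 16,000 × g and 20°C. The supernatant then receives ampholytes to 0.5%.

Whether the effect extends to mammalian cells is uncertain, but her two halves let her check. She can extract both identically, boil the final pellets in 4% SDS with DTT, and immunoblot equivalent portions of every fraction. If a greater share of tyrosinase stays in the pellet after Triton, that wash should leave her protocol permanently.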